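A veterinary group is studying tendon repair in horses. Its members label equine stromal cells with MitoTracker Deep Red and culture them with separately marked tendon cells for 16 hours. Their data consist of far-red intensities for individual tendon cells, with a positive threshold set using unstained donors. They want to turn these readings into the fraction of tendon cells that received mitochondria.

Start with what contributes to one recipient's fluorescence:

F = A + M + L.

Here A is autofluorescence, M is dye arriving in donor mitochondria, and L is escaped dye taken up by the recipient's own mitochondria. An unstained control accounts only for A. Since L can reach every cell while M may be rare, counting positives measures transfer only when L is negligible.

Rinsing clears the medium but leaves a releasable pool, Q, inside donors. Suppose, as a simplification, that it escapes with rate constant k. After a rest of length w, the amount released during a co-culture of length T is:

Released dye = Q × exp(−kw) × [1 − exp(−kT)].

Quick rinses barely change Q. Increasing w shrinks the whole expression, provided the resting medium is discarded. The main remedy is therefore time, about a day in practice, which gives this procedure:

1. Label attached donors in a T75 with 100 nM dye in 10 mL complete medium for 20 minutes at 37°C.
2. Remove external dye with PBS and five 10 mL medium washes.
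3. Let the internal pool drain into 12 mL dye-free medium for a fixed period, at least overnight and preferably 24 hours.
4. Remove that medium, rinse with PBS, trypsinize, neutralize, pellet and wash twice in 10 mL medium.
5. Count and combine with tendon cells, initially at 1:1.

The model does not supply k, and the 24-hour figure has only narrow support from imaging human cells. Test w at 1, 6, 16 and 24 hours, holding donors above recipients in 0.4 µm inserts throughout T. Calculate background as the insert's positive percentage minus the unstained-donor percentage. Select a rest giving almost no background or median shift while donors remain bright, and retain this control in every experiment.

Dye crossing direct contacts falls outside this derivation. Seek discrete, moving organelles in confocal stacks and time-lapse recordings, and confirm important results with a mitochondrially targeted protein.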